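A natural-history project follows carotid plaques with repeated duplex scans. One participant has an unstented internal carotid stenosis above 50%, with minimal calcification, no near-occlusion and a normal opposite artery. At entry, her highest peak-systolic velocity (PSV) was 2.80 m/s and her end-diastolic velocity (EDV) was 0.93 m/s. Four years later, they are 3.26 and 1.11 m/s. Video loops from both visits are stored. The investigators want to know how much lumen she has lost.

**1. What must be measured before the velocities are interpreted?**

Measure total lesion length at both visits. Freeze each loop in diastole, choose the view showing the greatest extent, and include the whole narrowing, shoulders as well as throat. From around 7 mm onward, longer stenoses tend to have faster jets at a given area, contrary to what resistance arguments predict. Reading the rise directly as lumen loss could mistake a plaque that has lengthened for one that has tightened.

**2. Suppose the length, L, was 10 mm at entry and is now 16 mm. What happened to the area?**

Calculate minimal area in mm² from A = 0.31 × L/(PSV − 2.02). Entry gives 3.10/0.78 and follow-up gives 4.96/1.24, both about 4 mm².

Cross-check with A = 0.12 × L/(EDV − 0.63). This gives 1.20/0.30 and 1.92/0.48, again 4 mm² each time. Marked disagreement would have called for remeasurement.

Then check the limits. PSV must exceed 2.02 m/s and EDV must exceed 0.63 m/s, with room to spare for a stable answer. An area exceeding the normal distal lumen is rejected, and a lesion under about 7 mm is flagged because the effect may be absent. Her faster jet is compatible with a longer plaque and an unchanged opening.

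**3. How far should the investigators trust that answer?**

They should treat it as approximate and never base treatment on it alone. Evidence across laboratories is mixed, and duplex length is unvalidated, so a second observer should repeat the measurements. Where participants have angiographic lengths and areas from intravascular ultrasound or densitometry, the team should refit velocity against L/A and retest the 7 mm cutoff. In held-out participants, the model should outperform velocity alone and leave no trend between error and length.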